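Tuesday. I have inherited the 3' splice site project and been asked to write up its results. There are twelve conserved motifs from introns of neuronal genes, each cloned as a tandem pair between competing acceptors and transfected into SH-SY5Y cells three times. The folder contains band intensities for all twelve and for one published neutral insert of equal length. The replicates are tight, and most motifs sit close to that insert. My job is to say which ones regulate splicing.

These numbers arise from two acceptors competing for each transcript, and any sequence between them can tip the balance, including the reference. If it was picked only for lacking exonic signals, it may hold an intronic suppressor of the proximal site. My flat results could then mean that everything is similarly active. Tight replicates cannot settle that.

Above all, I need more reference sequences, since even motif-free ones sometimes shift splicing. I'll make eight unrelated ones of matching length. I'll check them and the old insert, across the junctions, against exonic enhancers, silencers and all variants of conserved intronic motifs, then transfect everything in triplicate.

My readout will be distal / (distal + proximal). A control gets reclassified, openly, only if it has a motif and moves as predicted. Other oddities stay in the figure. I'll test motifs against the mean of the rest (t test, p < 0.01), consider the scatter between controls, and recheck against the most suppressive one left.

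For now I'll write "indistinguishable from the published insert, activity unresolved."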